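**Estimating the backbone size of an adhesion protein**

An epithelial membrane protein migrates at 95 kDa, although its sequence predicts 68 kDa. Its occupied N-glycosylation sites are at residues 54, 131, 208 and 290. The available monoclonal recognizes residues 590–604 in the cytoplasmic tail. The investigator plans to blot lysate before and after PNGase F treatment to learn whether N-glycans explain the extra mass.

PNGase F converts glycosylated asparagines to aspartate, which may prevent detection when an occupied site lies within or beside an antibody's epitope. Here the nearest site is 300 residues away, across the membrane, so digestion leaves the epitope unchanged.

Proceed normally. Denature the lysate, incubate equal portions with and without enzyme, and blot them side by side. Expect a detectable, probably sharper band after treatment. A shift to about 68 kDa indicates that N-glycans explain the excess. A smaller shift suggests incomplete digestion, other modifications or anomalous migration.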